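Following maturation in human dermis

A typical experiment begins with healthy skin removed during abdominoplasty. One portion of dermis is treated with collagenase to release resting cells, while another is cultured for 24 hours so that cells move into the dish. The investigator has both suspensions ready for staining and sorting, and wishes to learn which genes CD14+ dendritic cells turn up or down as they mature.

Sort cells positive for both CD14 and CD1c from each suspension, after excluding autofluorescent macrophages. Set each CD1c boundary with a fluorescence-minus-one control, retaining weakly positive cells.

CD14 alone is insufficient because the digest also contains non-autofluorescent CD14+CD1c− macrophages, which rarely emigrate. If they contribute half its RNA, an unchanged dendritic-specific gene appears to double with maturation, while macrophage genes appear to fall.

Evidence for this division is limited and differs among laboratories. Verify it by staining both the emigrants and a digest of the spent dermis, where CD1c− cells should remain.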